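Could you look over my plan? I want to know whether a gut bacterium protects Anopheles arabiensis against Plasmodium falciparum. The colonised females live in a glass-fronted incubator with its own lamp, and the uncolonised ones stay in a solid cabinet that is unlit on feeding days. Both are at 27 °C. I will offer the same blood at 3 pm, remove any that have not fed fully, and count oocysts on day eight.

Oocyst counts can depend on light around the blood meal. Anopheles coluzzii kept dark develop more frequent and heavier infections despite matched feeding times and similar meals, so your bacterium could get credit for the lamp's effect. Darken both groups for three hours before feeding, feed under foil, and box them identically for about 18 hours before resuming a shared 12:12 cycle. The evidence is from one colony, and arabiensis is untested. Expect the same direction, but verify it over several feeds using dark and lit uncolonised females in one incubator.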